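**Study guide: choosing expression levels**

A yeast splicing reporter is meant to show how well a strain removes an intron. Growth needs so little spliced product, however, that normal and defective strains can both grow while differing clearly on a blot. A graded series of reporters finds the range in which each assay separates them.

Mouse behaviour can be equally undemanding. After a conditional deletion, many neurons in a region may lack receptor currents while the animal performs normally, possibly because the remaining cells suffice. In both examples, a successful outcome is compatible with a large underlying deficit.

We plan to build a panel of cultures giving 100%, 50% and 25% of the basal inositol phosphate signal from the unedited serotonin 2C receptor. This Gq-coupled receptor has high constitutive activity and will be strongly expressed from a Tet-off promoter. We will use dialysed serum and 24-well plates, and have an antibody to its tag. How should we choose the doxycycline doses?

Here too, an outcome sits several steps beyond the thing being reduced, and may need only a little of it.

- Spliced product and functioning neurons correspond to receptor protein.
- Growth and task performance correspond to inositol phosphate output.
- The reporter series corresponds to a doxycycline titration.

Choosing doses that leave 50% and 25% of the protein could therefore give three cultures with similar signalling. Any later effect that was equal across the panel would wrongly seem independent of signal strength.

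The constitutive receptor US28 behaves this way, probably because it saturates downstream machinery. It keeps about half its signal with a tenth of its protein, and can signal strongly with no visible band. A comparable reserve in the serotonin receptor needs testing. Start with zero and 1–1000 pg/ml doxycycline, adding doses where protein falls steeply. Measure protein and signal together, subtract receptor-negative background, and select doses by the measured signal.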